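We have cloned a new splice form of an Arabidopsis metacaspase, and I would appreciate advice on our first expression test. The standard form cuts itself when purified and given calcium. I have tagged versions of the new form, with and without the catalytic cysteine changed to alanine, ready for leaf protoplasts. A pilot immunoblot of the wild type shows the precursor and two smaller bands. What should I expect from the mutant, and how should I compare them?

Prepare for two outcomes: a largely intact mutant, or one that looks much like the wild type. Changing the cysteine removes the enzyme's own cutting, but leaves sites that leaf proteases can attack. The purified standard form cannot tell you which route dominates for a new splice form inside cells.

1. Transfect empty vector, wild type and mutant in parallel, and harvest at matched times. Keep damaged protoplasts as a separate sample, since washing them away could discard the expressing cells.
2. Lyse part of each sample directly in hot SDS buffer. Bands found only after gentler extraction probably formed in the tube.
3. From unsaturated replicate blots, divide fragment signal by the sum of fragment and precursor signal in each lane.
4. Compare these fractions. Fragments that disappear in the mutant depend on your enzyme's activity. An unchanged fraction points to other proteases, possibly including endogenous metacaspases, and a partial fall suggests both routes.
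5. Test both constructs against a metacaspase substrate, with the vector sample as background. A fragmented mutant can still be completely inactive.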